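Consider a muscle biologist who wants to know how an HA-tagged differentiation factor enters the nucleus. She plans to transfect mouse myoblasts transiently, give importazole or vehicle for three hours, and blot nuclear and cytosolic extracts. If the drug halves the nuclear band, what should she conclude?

That band alone cannot establish blocked import. In transiently transfected human cells, importazole can lower cytosolic signal along with nuclear signal, even when import is impaired. Mouse cells may share this risk. She should treat a non-nuclear HA-tagged control alongside the factor. Because laboratories report differing outcomes and the two proteins may behave differently, she should also blot both in whole lysate. If both totals decline similarly, she should infer an import defect only when the factor repeatedly loses proportionally more nuclear than cytosolic signal, without a similar nuclear loss in the control.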